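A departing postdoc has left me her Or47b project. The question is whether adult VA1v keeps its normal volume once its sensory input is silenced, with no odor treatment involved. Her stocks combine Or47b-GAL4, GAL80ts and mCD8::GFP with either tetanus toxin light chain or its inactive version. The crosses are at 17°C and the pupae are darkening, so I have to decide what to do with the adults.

Suppose VA1v comes out smaller. Could I credit the loss of transmission? Only if the axons were healthy, and the light chain itself can harm them. The inactive version lacks both activities, so that comparison cannot settle it. Putting fresh adults at 30°C for a week or more would give the most susceptible animals a heavy dose.

My first job, then, is to wait. They stay cold for eight days after emerging. Next I will use the incubator to ration expression, allowing just four days at 27.5°C and dissecting around day 12. Controls travel alongside them.

Those numbers rest on experience with a single receptor class, so the first batch will be a pilot across a few ages, temperatures and durations. Before tracing anything, I will inspect the axons blind for beading, fragmentation and loss. Damage means waiting longer or inducing less. I also need projection neuron imaging to show that output really stops.

Once I have the mildest effective condition, I will compare raw volumes, since normalizing within genotype would erase the difference I want.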